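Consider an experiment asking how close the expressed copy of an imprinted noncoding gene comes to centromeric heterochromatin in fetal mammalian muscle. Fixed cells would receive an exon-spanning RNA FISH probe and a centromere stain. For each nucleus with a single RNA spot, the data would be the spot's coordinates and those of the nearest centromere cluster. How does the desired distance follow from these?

Subtracting these coordinates could misplace the gene by micrometres. The probe reports RNA, so spot position equals gene position plus an offset, which compactness cannot reveal. For H19 in fetal pig muscle, about three quarters of single spots are offset from both loci, more probably through RNA collecting elsewhere than through off-target binding or movement during preparation. Measure your offsets by RNA–DNA FISH in 50–100 nuclei. If spots are RNase-sensitive and adjoin an allele about as often as a locus-retained reference transcript's do, calculate distances from that allele's DNA. Otherwise, report only RNA-to-centromere distances.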